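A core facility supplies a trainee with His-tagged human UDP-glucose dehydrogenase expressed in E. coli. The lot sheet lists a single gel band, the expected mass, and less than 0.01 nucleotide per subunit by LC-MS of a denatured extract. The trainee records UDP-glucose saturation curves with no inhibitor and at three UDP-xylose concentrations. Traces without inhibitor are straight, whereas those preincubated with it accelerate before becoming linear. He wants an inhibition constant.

A lag in this enzyme reflects its slow escape from an inhibitor-bound, inactive hexamer, whether the inhibitor was added or came with the protein.

**Question 1. Does this lot need further treatment?**

It does not. Enzyme from E. coli often retains UDP-4-keto-xylose, which inflates apparent Km values and requires an on-column borate wash at pH 9.2. Here the denatured extract contains essentially no nucleotide, and the controls have no lag. The curvature comes from the UDP-xylose he added.

**Question 2. Which slopes should he use?**

He should take steady-state slopes after the lag and before 10% of the substrate is consumed. Earlier slopes would overstate steady-state inhibition.

**Question 3. How does he obtain Ki?**

He should fit all four curves globally to v = Vmax[S]^h / (Kapp^h + [S]^h), with Kapp = Km(1 + [I]/Ki). The curves share Vmax, Km and Ki, but each has its own Hill coefficient, h, because the inhibitor changes cooperativity. He should inspect the residuals and report a confidence interval, expecting a Ki of roughly half a micromolar.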